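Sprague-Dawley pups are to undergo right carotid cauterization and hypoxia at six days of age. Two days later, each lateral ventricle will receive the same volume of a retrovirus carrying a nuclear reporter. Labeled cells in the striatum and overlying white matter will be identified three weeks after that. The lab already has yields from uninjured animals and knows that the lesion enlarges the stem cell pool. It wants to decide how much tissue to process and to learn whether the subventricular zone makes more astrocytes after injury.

Most people would sample both sides equally, expect more label on the injured side, and compare percentages. Following how a labeled cell arises shows why that misleads.

Let D be the number of accessible cells dividing at injection, e the chance of infection, and g the surviving progeny per founder in the region counted. The labeled total is

N = e × D × g.

With equal infection efficiency, the injured-to-contralateral ratio is

R = Ni/Nc = (Di/Dc) × (gi/gc).

D consists of many progenitors and a few stem cells. The insult kills progenitors acutely, and growth of the small, resistant stem population is unlikely to replace them within two days. Expect R below one.

If a fate makes up a fraction f of labeled cells, its count is f × N. Hence

fate count ratio = R × (fi/fc).

Labeled astrocytes increase only when R exceeds fc/fi. These relations set the procedure.

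1. Collect pilot brains 48 hours after injection. Little expansion has occurred, so a low R mainly indicates fewer founders or very early death.
2. Process about 1/R times as much injured tissue to classify equal numbers of cells.
3. Add hypoxia-only shams to confirm that the opposite hemisphere is a fair reference.
4. At three weeks, measure R overall and in each region, scaling counts for the tissue sampled. A further overall decline points to g, meaning poorer survival or expansion.
5. Help distinguish D from g by counting dividing subventricular cells at injection and staining for apoptosis later.
6. Classify cells with GFAP and GST-pi, tallying weak and double-negative cells separately because they may be immature.
7. Give every fate as both a fraction and a count, using R from the same region and time.
8. Consider selective death of founders or progeny before attributing a change in f to fate switching.

Support for the deficit is limited to one injury model and one injection time, and depletion is its likely rather than proven cause. Take its size from the pilot, and repeat that pilot if the lesion is milder or the injection later.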